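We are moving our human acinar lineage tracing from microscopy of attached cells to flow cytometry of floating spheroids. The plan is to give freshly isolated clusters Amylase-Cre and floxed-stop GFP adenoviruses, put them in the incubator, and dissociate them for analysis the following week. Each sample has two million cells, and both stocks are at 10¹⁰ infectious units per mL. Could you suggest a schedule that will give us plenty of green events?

Have the clusters spend their first night with the viruses in the refrigerator. In the incubator they quickly turn duct-like, so the promoter you need for Cre is shutting down during delivery. At 4°C they stay acinar and can still be transduced, which lets you afford a long exposure. Your cytometer depends on that early recombination just as your microscope did.

On isolation day, rinse the intact clusters twice in PBS and suspend them in cold, serum-free Advanced RPMI with antibiotics. Add 20 µL of each stock per sample, giving a multiplicity of 100 for each. Keep them at 4°C for the whole night, as three cold hours can be worse than three warm ones. Next morning, wash and transfer them to non-adherent dishes at 37°C with 5% fetal bovine serum. Feed on alternate days and analyse after about five days.

Directly plated cells can approach three in ten labelled, but that yield is less certain for spheroids. Check it by splitting your first donor between cold and warm overnight exposures.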